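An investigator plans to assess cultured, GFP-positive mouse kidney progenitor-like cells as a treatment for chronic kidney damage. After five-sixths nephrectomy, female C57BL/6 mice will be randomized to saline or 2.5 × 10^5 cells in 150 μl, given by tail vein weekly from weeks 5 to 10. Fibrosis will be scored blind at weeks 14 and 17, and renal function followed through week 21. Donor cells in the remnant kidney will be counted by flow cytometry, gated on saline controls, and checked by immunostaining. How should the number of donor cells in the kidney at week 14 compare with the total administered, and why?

I start with the total: six doses of 2.5 × 10^5 make 1.5 × 10^6 cells, with the last given four weeks before the week 14 count.

From the tail vein, the cells reach the lung capillaries first. Cultured cells are generally much wider than these vessels, so most will lodge there, and most of those die and are cleared within days. Any that pass are distributed with the arterial blood, of which a remnant kidney receives only a small share. Injury may favor retention, but those cells must still leave the circulation and survive in fibrotic tissue, possibly facing an immune response to GFP. To make up losses of this size, the survivors would need to expand enormously, which I have no reason to expect.

Could cells persist in the lung and act from there? A few might, and secreted factors or the immune response to dying cells could influence the kidney. That bears on the mechanism of any benefit, but it would not undermine the randomized comparison. Nor is a small lung reservoir likely to reseed the kidney enough to change the count.

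I also consider autofluorescence, which is strong in damaged kidney and can resemble GFP. Gating on saline controls that had the same surgery, together with immunostaining, addresses this well. Background and dissociation losses will limit precision for rare cells, but they are unlikely to disguise substantial engraftment from both methods.

I expect donor cells at week 14 to be a tiny fraction of those administered, very likely well under 1%. As a rough estimate, that means a few thousand at most, and possibly none above background. Lung trapping, limited renal delivery and poor survival explain the shortfall. Any improvement in fibrosis or function would then point toward paracrine or immune effects, with little direct replacement of kidney tissue.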